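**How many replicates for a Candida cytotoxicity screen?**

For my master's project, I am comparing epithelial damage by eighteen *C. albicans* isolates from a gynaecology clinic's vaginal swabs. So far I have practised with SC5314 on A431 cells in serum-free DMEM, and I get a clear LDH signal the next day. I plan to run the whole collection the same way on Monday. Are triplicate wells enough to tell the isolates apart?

**Best answer**

Triplicates, repeated on independent days, are a reasonable start, but your medium matters more. Switch to RPMI-1640. SC5314 is exceptionally good at making hyphae, so your practice runs say little about the clinic's strains. In serum-free DMEM, most vaginal isolates get no further than short germ tubes. Without hyphae and their candidalysin, they can look harmless.

Grow about 5 × 10⁴ cells per well to confluence in a 96-well plate, then serum-starve overnight in RPMI. Change to 100 µL of serum-free, phenol red-free RPMI and add the yeasts in another 100 µL of it. You want one yeast per 100 cells, which means 500 for 5 × 10⁴ cells. After 24 hours at 37°C in 5% CO₂, spin gently and assay the supernatant.

Report 100 × (isolate − uninfected)/(SC5314 − uninfected) from each plate's own controls. Values around 10–30% are normal. Don't boost them with serum, which raises background and produces hyphal clumps.

The DMEM problem isn't extensively documented, so spend Monday trying a handful of isolates. Look for healthy uninfected monolayers, hyphae in infected wells and repeatable release above background.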